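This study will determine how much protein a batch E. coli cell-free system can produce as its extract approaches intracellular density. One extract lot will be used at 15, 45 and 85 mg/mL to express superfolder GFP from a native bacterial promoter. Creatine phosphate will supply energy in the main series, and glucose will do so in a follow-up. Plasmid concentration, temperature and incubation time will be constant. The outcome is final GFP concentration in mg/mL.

The conventional design uses one premix throughout and optimizes only magnesium. Its flaw is that denser extract requires more nucleoside triphosphates (NTPs). A fixed premix could depress yield at 85 mg/mL by roughly four fifths, and we would mistake a largely correctable loss for a limit imposed by density. We will therefore compare extract concentrations at their own NTP optima.

**Preparation.** Extract concentrations will refer to measured protein, excluding RNA. NTPs will be pipetted independently of the premix, with 1× defined as ATP and GTP at 1 mM each and CTP and UTP at 0.67 mM each.

**Main grid.** Each extract concentration will receive 1×, 2× and 3× NTPs, with 80 mM creatine phosphate, 0.4 mg/mL creatine kinase and about 14 mM added magnesium. We anticipate an optimum near 2× at 85 mg/mL and will add 1.5× at 45 mg/mL. No dose will be selected from the 15 mg/mL series for use elsewhere, since elevated NTPs inhibit dilute reactions.

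**Refinement.** Any series still rising at 3× will be extended toward 6×. Magnesium will then be optimized around each best dose, allowing for extract carryover and about 3.3 mM of magnesium-binding nucleotide per 1×. Glucose will get its own complete grid.

**Quantification.** To avoid counting extract autofluorescence, we will resolve unboiled samples by SDS-PAGE and calibrate the fluorescent band with purified standards on each gel.

**Analysis.** We will repeat the grid on separate days and plot yield against NTP dose for each extract concentration. We will check that supplementation consistently improves the densest reaction and that the optimum moves upward with extract. Both 1× and optimized yields will be reported. We expect recovery toward the dilute yield, with little excess.

**Limits.** The starting doses have a narrow evidence base, so our own grid takes precedence. The mechanism is unresolved, and rescue will not be read as proof that transcription lacked substrates. Any later dialysis through a 10 kDa membrane against about 30 volumes of stirred feed will need a new titration, as it lowers NTP demand.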